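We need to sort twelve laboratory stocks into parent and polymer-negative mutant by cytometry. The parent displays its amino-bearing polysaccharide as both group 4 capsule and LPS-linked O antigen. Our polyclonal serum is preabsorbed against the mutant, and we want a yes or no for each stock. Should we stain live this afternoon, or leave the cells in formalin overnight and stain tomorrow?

Cross-reaction with other surface antigens is the obvious worry, but your preabsorption deals with that. What catches my eye is a loosely held target being washed without prior stabilisation. People skip such treatments for fear of erasing features that often persist, much as delicate protein-bound sugars persist through electrophoresis and blotting. In deep-rough strains, skipping formalin leaves this capsule staining weakly, probably through shedding, so a producer can look negative.

That mistake requires capsule to be the only surface source of signal. Your parent may shed some too, but its LPS-linked antigen stays attached and stains well live, while the mutant has neither form.

Stain live this afternoon, with the usual known parent, mutant and secondary-only tubes, and score each stock against them.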